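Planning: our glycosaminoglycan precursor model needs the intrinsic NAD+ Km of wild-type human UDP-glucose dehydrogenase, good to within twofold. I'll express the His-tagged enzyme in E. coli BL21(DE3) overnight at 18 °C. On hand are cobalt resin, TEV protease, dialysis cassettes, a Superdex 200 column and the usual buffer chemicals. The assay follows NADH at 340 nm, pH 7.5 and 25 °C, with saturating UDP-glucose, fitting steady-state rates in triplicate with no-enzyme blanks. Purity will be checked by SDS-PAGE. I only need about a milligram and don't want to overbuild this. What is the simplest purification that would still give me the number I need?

One cobalt step and dialysis would probably give me a clean gel, so I need to ask what else could move the Km twofold. The tag seems an unlikely culprit, and TEV makes it easy to remove. Aggregates or dead enzyme mainly lower Vmax, which gives me little reason to run the Superdex.

Host activities deserve a look because no-enzyme blanks miss them. The bacterial UDP-glucose dehydrogenase should be negligible beside my overexpressed protein. ArnA does stick to metal resins and reduces NAD+ using my product, UDP-glucuronate, but passing cleaved enzyme back over cobalt should remove most of it.

However, protein purity says nothing about bound small molecules. The human enzyme is a hexamer that UDP-xylose locks into an inhibited conformation, altering its response to NAD+. E. coli is not expected to supply UDP-xylose, but ArnA makes a close relative, UDP-4-keto-xylose, and that pathway tends to be active in BL21. Overnight expression of an enzyme that produces ArnA's substrate could load my protein with an inhibitor. A tightly held nucleotide could survive both dialysis and gel filtration while remaining invisible by SDS-PAGE.

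Saturating UDP-glucose in the cuvette might displace it, since they would share a site. That only rescues me if exchange finishes before I measure rates, and this enzyme changes conformation slowly. Otherwise I could get beautifully reproducible triplicates from partly inhibited hexamers. I can't be sure the error would exceed twofold, but it is plausible enough to justify an extra wash. Competition on the resin carries released ligand away, and omitting NAD+ avoids generating more precursor.

I'll bind to cobalt, wash slowly at room temperature with several changes of millimolar UDP-glucose in high-salt buffer, elute, cleave with TEV during thorough dialysis, and collect the cobalt flow-through, skipping the Superdex. As my one check, I'll heat-denature an aliquot and look for released nucleotide near 260 nm in the cleared supernatant, repeating the wash and dialysis if it appears. I'm reasonably confident that will suffice.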